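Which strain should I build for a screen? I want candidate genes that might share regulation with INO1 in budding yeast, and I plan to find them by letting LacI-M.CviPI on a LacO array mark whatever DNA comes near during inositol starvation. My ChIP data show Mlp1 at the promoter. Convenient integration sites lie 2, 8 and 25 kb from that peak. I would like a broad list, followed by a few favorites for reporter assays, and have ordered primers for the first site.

Build the 8 kb strain first, after confirming that no other Mlp1 peak lies closer to that site in either direction.

The 2 kb site looks most relevant, but expect it to miss most distant partners. Chromatin beside a pore attachment probably moves very little. With several more kilobases of slack, the enzyme can sweep a larger space, and its stable marks accumulate. The 25 kb site is less suitable because far-off arrays increasingly report regions unrelated to pores.

Use 256 repeats, induce the enzyme weakly for about two hours, and rank nucleosome-depleted regions by their methylation gain over a strain lacking the array. That gives your broad list.

Your primers are still useful. An array at 2–3 kb tends to pick out the closest partners, so favor genes that appear there and also rank highly from 8 kb. Do not discard a candidate because the close strain misses it. Confirm favorites by targeted 3C, and let your reporter assays test shared regulation.

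The 7–9 kb range is only a working choice, so try another insertion if yours disappoints.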